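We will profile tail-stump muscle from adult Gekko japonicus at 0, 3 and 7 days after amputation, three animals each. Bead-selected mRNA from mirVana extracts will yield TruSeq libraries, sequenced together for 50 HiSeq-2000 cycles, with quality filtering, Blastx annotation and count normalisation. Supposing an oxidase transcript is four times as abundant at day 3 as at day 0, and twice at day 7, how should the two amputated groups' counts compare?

If we call day 0 one unit, day 3 is four and day 7 is two. Let's see whether any handling step would distort that ratio.

We start with mirVana. Its denaturing lysis buffer stops RNases, acid phenol removes protein and most DNA, and ethanol drives RNA onto the glass filter. The kit has an optional small-RNA enrichment that would discard our message, but its standard total-RNA procedure retains it, and that is the natural input for mRNA selection.

Next, the oligo-dT beads capture polyadenylated RNA, which also means they favour the 3′ ends of broken transcripts. Injured muscle could yield more degraded RNA, and Blastx cannot recognise reads from untranslated regions. To erase our difference, though, day 3 would have to lose half its relative recovery compared with day 7. That would take marked degradation, which is unlikely with prompt lysis and would show on an integrity trace. Heat and magnesium fragmentation, random priming, ligation, PCR and cleanup beads all have sequence or size preferences, but we are comparing the same transcript throughout, so these largely cancel. The same goes for quality filtering and the limited annotation power of 50-base reads, and sequencing together removes run differences.

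Finally, normalised counts measure relative abundance. If dominant muscle transcripts collapse after injury, everything else gains share. It would take a twofold compositional shift between days 3 and 7 to flatten our result, and median-ratio or TMM normalisation handles most of that kind of distortion.

We should therefore expect day 3 normalised counts to be about twice those at day 7, with both above baseline. For illustration, 100 counts at day 0 would become roughly 400 at day 3 and 200 at day 7.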